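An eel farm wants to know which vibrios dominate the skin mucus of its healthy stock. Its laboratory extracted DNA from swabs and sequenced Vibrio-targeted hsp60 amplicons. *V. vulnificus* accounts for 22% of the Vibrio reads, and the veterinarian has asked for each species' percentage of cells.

Cells supply templates, and templates amplify. Combine both steps into a yield per cell, e. Cell shares p then produce read shares r_i = p_i e_i / Σ(p_j e_j). Inverting gives p_i = (r_i/e_i) / Σ(r_j/e_j).

Reads therefore mirror cells only when yields are equal. *V. vulnificus* and *V. cholerae* tend to yield more, possibly through primer affinity and because both chromosomes carry hsp60. Here, 22% probably overstates cells about twofold. Evidence is narrow, so measure e as read share divided by cell share in an even mixture of counted cells, then validate on uneven mixtures.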